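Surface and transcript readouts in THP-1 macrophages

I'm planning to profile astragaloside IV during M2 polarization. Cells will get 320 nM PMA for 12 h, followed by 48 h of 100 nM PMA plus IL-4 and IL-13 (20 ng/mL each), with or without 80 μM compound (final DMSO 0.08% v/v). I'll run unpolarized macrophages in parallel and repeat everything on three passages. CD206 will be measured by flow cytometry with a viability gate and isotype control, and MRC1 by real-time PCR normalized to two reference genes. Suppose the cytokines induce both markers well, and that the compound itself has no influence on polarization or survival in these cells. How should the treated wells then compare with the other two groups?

Besides astragaloside IV, the treated wells may differ from the cytokine-only wells in their solvent, since you don't say that the controls receive DMSO. An isotype control and reference genes would not cancel a real solvent effect on polarization. However, DMSO effects on macrophages generally become a concern at roughly 0.5–1% and above. Your 0.08% is well below that and is unlikely to shift a strong IL-4/IL-13 response appreciably. Matching it across groups is still an easy precaution.

The other possible mismatch is in the measurement, if the compound added fluorescence or changed which cells passed the viability gate. Astragaloside IV has no chromophore that your lasers would excite, and you have stipulated unchanged survival, so neither should matter. PMA exposure is the same in both cytokine groups, and the unpolarized cells provide a fair baseline provided they also stay in 100 nM PMA.

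You should therefore see treated wells that match the cytokine-only wells within ordinary experimental variation, with both clearly above the unpolarized macrophages for surface CD206 and MRC1 transcript. Relative to cytokines alone, expect an MRC1 fold change near 1, with similar CD206 intensity and percentage of positive cells.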